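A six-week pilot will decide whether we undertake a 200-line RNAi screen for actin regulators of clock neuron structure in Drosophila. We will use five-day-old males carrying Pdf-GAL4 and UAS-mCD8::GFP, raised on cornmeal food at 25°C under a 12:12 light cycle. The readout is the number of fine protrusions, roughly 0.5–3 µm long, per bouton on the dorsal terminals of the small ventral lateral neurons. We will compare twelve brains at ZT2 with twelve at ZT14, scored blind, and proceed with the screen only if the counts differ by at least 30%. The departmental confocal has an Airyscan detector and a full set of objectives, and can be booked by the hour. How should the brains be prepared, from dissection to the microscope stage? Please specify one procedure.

The obvious preparation is formaldehyde fixation, anti-GFP staining and mounting under a coverslip. That serves well for the overall spread of these terminals, so the question is whether it also serves for your much finer readout.

Brightness does not require staining, since Pdf-GAL4 with membrane GFP normally gives a good native signal. Depth does not require clearing, because the dorsal terminals lie near the posterior surface. Airyscan with a high-aperture objective should resolve protrusions of 0.5 µm in the image plane.

Preservation is the concern that remains. Thin, actin-based protrusions can retract or fragment during formaldehyde fixation, and detergent and mounting can distort them further. I cannot say that yours would be lost, but loss at both times could flatten a real 30% difference and cancel the screen, and blind scoring would not reveal it.

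Fixation's main advantage is that it freezes the time point. With hourly booking and only 24 brains, though, you can stagger dissections and image each immediately, using incubators on offset light cycles to put both times in working hours. Explants can drift or deteriorate, but adhesion and a short, constant delay should limit that.

I would therefore image the brains live and unfixed, and I am fairly confident that this is the safer basis for your decision. Dissect one fly at a time, within 30 minutes of its target time, in room-temperature adult haemolymph-like saline, without pulling on the dorsal brain. Stick the brain posterior side up on a poly-L-lysine-coated dish, cover it with fresh saline and use no coverslip on top. Take one low-power Airyscan stack of native GFP with the highest-aperture water-dipping objective, assuming an upright stand, finishing within 15 minutes of dissection. Keep ZT14 flies dark until the moment you dissect them, so that light has little time to act.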